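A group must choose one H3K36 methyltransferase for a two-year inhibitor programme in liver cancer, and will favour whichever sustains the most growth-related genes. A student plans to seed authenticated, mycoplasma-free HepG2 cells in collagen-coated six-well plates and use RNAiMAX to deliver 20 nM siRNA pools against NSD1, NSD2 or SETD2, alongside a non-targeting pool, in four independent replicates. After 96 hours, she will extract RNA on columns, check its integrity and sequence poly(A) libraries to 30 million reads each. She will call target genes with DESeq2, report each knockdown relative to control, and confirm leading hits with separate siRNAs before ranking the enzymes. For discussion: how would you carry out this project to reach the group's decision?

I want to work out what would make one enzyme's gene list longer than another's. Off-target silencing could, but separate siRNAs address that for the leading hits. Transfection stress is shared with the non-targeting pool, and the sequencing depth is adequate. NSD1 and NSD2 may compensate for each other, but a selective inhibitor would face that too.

What else could make a list short? The enzyme might be poorly depleted, which ordinary knockdown checks would catch, or there might be hardly any to deplete. The design takes expression for granted, and a percentage of control can look respectable even when both measurements are near background.

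Reasoning gives me no grounds to suspect one candidate over another. That takes an experiment, and the finding, on limited data, is that HepG2 barely expresses NSD1 mRNA, for reasons that are unclear. Its arm would therefore probably measure noise and off-target silencing. Placing NSD1 last on that basis would say nothing about liver tumours that do express it.

I would hold the libraries until all three enzymes have been checked by raw RT-qPCR signal and western blot, with a known expressing line alongside. That will also show whether her stock is an exception. Unless it has clear NSD1 protein, I would run the same screen in another liver cancer line shown to express all three, and base the group's ranking on that.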